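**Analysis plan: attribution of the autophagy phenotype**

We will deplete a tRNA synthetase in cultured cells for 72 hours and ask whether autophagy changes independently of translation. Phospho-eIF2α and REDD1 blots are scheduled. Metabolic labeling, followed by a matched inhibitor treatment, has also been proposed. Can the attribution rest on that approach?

Blots alone miss a roughly 70% synthesis loss after glutaminyl-tRNA synthetase knockdown in U2OS cells, and our target might behave likewise. Labeling measures synthesis directly, while inhibitor matching offers a serviceable, approximate control.

At 72 hours, we will compare two-hour [³⁵S]methionine/cysteine incorporation with non-targeting controls, normalizing to protein and subtracting cycloheximide background. If synthesis is preserved, we will omit inhibitor matching. Otherwise, regardless of the blots, we will withhold attribution until we have tested whether similarly deep, 72-hour translation inhibition reproduces the autophagy change.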